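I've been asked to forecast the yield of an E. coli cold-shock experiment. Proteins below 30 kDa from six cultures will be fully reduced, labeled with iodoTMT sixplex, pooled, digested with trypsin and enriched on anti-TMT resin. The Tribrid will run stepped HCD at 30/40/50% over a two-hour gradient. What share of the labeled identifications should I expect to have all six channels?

Cysteine's rarity is the obvious concern, but the resin will concentrate the tagged material. I'm more interested in whether one scan can supply both sequence and reporters, because a product that needs extra energy goes missing under conditions tuned for an easier one. Intact iodoTMT proteoforms suffer exactly this, and only about a quarter of those identified may give six reporters at these energies.

That requires the protein to reach the collision cell whole, though, and ours will have been through trypsin. Peptides give sequence ions and reporters within the same stepped range, so an extra scan at 80% would spend time needlessly. I'll forecast nearly complete quantification of the labeled identifications and run the method as written.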